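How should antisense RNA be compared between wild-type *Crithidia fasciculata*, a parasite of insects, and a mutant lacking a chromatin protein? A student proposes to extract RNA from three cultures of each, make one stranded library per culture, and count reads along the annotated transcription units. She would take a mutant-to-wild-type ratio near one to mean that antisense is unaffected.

Let a window contain antisense species with abundances aᵢ, which a preparation recovers with efficiencies eᵢ. Its normalized signal is roughly S = Σeᵢaᵢ + b, where b is background. The ratio R = S(mutant)/S(wild type) therefore depends on the preparation: poor recovery of the changing species, or high background, pulls R toward one.

Preparations do disagree in bloodstream *Trypanosoma brucei* Lister 427. Only poly(A) selection reveals termination-site peaks without DNA base J, and only rRNA depletion reveals nearly doubled unit-wide antisense without histone variant H4v. If *Crithidia* shares this behaviour, a single R could mislead.

She should therefore make both stranded libraries from each sample and calculate R within each, using reads per million in 5 kb windows at 1 kb steps.

"Why do they disagree, though?" she asks. "Would knowing change what I do?"

Probably poly(A) selection captures a small antisense pool that responds differently, although kit effects such as wrong-strand reads could contribute. The comparison works either way, provided she uses her intended kits. She should run both now, and keep both if their profiles differ more than replicate cultures do.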